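Can a procedure manufacture what it appears to find? When plant metabolites are extracted without buffer, mild acidity turns a precursor, arogenate, into phenylalanine. The mass spectrometer counts this along with the original phenylalanine, so plants rich in the precursor read too high.

In PCR of two splice variants, long and short strands can pair with each other. The looped hybrids run as extra gel bands, easily taken for new variants. The mechanisms differ, but both procedures create forms that the readout misidentifies.

**Exercise**

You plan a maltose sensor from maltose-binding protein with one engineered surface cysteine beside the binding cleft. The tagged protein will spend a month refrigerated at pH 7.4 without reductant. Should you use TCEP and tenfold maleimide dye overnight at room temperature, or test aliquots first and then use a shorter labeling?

**Solution**

The overnight route assumes that a long treatment touches only one target. Wherever other susceptible groups are present, side products can build up and be counted as the real thing.

Labeling corresponds to extraction or annealing, and the protein's amines to the precursor or mismatched strand. Total fluorescence, like the phenylalanine peak, combines two origins. You would overestimate cysteine labeling, and might blame a weak sensor on your choice of position.

Test first. In cytochrome b5, an engineered cysteine can form a TCEP-resistant disulfide dimer that needs about 10 mM DTT, and prolonged labeling modifies lysines while still giving a binding signal. Your protein may behave differently, so compare untreated, TCEP-treated and DTT-treated aliquots by nonreducing SDS-PAGE, allowing 30 minutes for reduction. Choose conditions that remove the band at twice the monomer mass. Desalt thoroughly and immediately add fivefold dye for two hours. Whether or not the probe responds to maltose, digest it with trypsin and check by tandem mass spectrometry that only the cysteine carries dye.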